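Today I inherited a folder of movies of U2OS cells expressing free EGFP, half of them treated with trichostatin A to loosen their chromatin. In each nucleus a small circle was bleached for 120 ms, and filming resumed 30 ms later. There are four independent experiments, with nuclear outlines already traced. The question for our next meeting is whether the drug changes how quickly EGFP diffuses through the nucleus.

The natural first move is to fit an instantaneous-bleach formula and compare one diffusion coefficient, D, between groups. But ignoring movement during the bleach lowers D, and so does overlooking a slow pool. Slow molecules bleach more deeply, so a few percent in one group could mimic a drug effect on the fast majority.

I will therefore simulate ∂c/∂t = D∇²c − k(x,t)c inside each outline, with no flux across it. I need both the 120 ms bleach and the 30 ms gap, tuning the bleaching rate k to match the first post-bleach profile.

Reports conflict on whether free EGFP has a slow pool, so my own curves must decide. Each group gets one component first. Then I will average residuals across nuclei, looking hardest at the earliest frames, and refit whole curves with two pools, starting near 50 and 1 µm²/s with 5% slow.

The extra pool stays only where it removes a mismatch that recurs across experiments. I will compare fast D and slow fraction separately, resampling the four experiments for confidence intervals.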